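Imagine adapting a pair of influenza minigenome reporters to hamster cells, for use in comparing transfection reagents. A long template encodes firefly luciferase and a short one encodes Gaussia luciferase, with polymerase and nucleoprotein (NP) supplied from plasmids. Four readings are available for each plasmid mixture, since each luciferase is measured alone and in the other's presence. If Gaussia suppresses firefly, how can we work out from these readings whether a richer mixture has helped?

Let F and G be the signals together, and f and g the signals alone. The normalised ratio is

R = (F/G)/(f/g).

Rearranging gives F = R × G × f/g. Thus a rise in R implies a rise in F only if G × f/g does not fall enough to cancel it. Changing the support plasmids can alter every one of those terms. If R doubles while G × f/g drops to a quarter, firefly output halves.

Adding polymerase without NP produces this kind of divergence in HEK 293T cells with WSN NP-segment untranslated regions: R approaches balance while raw expression falls, particularly firefly. Adding both raises F as well as R. Hamster cells should be treated as capable of the same divergence, so F must decide.

Make the joint increase of PB1, PB2, PA and NP the default candidate, beside baseline and polymerase alone, at matched total DNA. Measure all four signals and compare each with baseline. Expect the joint increase to lead, and take the mixture with the largest F into the reagent comparison.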